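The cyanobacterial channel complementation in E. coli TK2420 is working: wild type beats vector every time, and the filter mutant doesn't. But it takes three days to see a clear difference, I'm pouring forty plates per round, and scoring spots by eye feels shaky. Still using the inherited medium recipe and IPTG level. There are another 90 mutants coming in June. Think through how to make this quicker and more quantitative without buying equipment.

I'd move to 96-well liquid growth, after spending one round tuning potassium and IPTG, since the inherited conditions may be why it takes three days.

- For the pilot, I'd cross 1, 2, 5, 10, 20 and 100 mM KCl with 0, 10, 50 and 250 µM IPTG, using wild type, vector and the filter mutant. The winner gives the earliest clear separation, and poor growth at 100 mM flags toxic expression.
- I'd check that the medium is near pH 7 and try 0.1% casamino acids to speed growth, watching for background from the potassium they bring.
- For the screen, I'd pregrow in high potassium, wash twice, and start 150 µL at OD600 0.02 at 37°C. Readings at about 8, 16 and 24 hours on a borrowed reader should do.
- Ninety mutants in triplicate, at one limiting concentration plus 100 mM, fit on about eight plates with all three controls on each. I'd scale growth between vector and wild type, then titrate potassium only for intermediate mutants.

If there's no reader to borrow, I'd spot 48 samples per agar plate, photograph under fixed lighting before the spots saturate, and measure them in ImageJ. That takes about fourteen plates.

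Before June, I'll rehearse with the existing strains and plan a 96-well glycerol master plate, so each round starts with one transfer.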